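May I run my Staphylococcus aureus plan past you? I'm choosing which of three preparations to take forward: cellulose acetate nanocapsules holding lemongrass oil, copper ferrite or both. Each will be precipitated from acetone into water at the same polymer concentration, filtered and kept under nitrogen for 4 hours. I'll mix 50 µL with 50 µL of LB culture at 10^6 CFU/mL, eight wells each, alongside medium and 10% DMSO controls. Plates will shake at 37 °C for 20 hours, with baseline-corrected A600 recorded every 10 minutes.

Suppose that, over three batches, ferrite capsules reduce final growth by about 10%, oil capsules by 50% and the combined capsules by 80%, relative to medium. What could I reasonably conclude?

The first thing I would consider is what the capsule wells contain besides the active ingredients. They receive polymer, water that dilutes the LB, and possibly residual acetone, none of which a medium or DMSO control necessarily matches. However, all three preparations share the same processing, and the ferrite capsules reduce growth by only about 10%. That suggests the shared effects are small, and far short of explaining 50% or 80%. Without empty capsules, you just can't assign that 10% to the ferrite itself.

Capsules also scatter light, and ferrite absorbs it. Baseline correction removes their starting contribution, but not later changes from aggregation or settling. To produce the combination's advantage, that drift would have to equal about 30% of the control's final growth signal and occur specifically in the combined preparation. This seems unlikely with shaking and the modest change in ferrite-only wells, and drift that large would usually show in your curves as readings falling below baseline before growth begins.

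Finally, equal polymer concentration doesn't guarantee equal oil loading, since ferrite could alter oil retention or release. Independent effects would leave 0.9 × 0.5, or 45%, of control growth, so your 80% reduction exceeds the expected 55%. Essential oil dose responses can be steep enough for a modest loading difference to account for that gap. This matters for explaining the advantage, but not for choosing among the preparations as made.

You could reasonably conclude that the combined capsules inhibit S. aureus growth most strongly under these conditions, and I would take them forward. The oil appears to provide most of the activity, with ferrite doing little alone but improving the formulation. The result suggests a more than independent effect, although claiming synergy would need measured loadings and a dose series, and claiming killing would need viable counts.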